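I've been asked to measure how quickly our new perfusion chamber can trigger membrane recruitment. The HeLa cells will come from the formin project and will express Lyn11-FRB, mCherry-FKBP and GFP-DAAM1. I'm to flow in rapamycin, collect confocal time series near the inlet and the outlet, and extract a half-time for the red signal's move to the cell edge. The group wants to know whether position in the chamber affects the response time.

Most people would simply perfuse 1 µM rapamycin and film the response. Is there a reason for me to do more?

DAAM1 in HeLa cells does catch my eye. When that formin carries the FKBP tag, rapamycin barely moves it to Lyn11-FRB in an hour, because the intact actin network restricts it. Recruiting that fusion calls for 500 nM latrunculin A along with the rapamycin.

But my FKBP is on mCherry, and the DAAM1 carries only GFP. The thing I'm timing is free FKBP, which reaches this anchor within minutes with actin intact. Nothing in the measurement requires the formin to move. Latrunculin would also change cell shape and make the edges harder to follow. The ordinary protocol is right, so these are my steps.

1. I'll warm the chamber and both reservoirs to 37 °C and fix the flow rate, so that runs are comparable.

2. I'll choose cells with similar, moderate mCherry brightness at both ends, and focus on a plane with a clear outline.

3. I'll record two minutes of baseline under flowing vehicle medium, which will reveal any focus shift caused by flow.

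4. I'll switch to 1 µM rapamycin, log the valve time, and image both positions every five seconds until the red signal plateaus.

5. I'll subtract background and calculate the ratio of edge to cytoplasmic mCherry. Each cell's half-time will be the interval from the valve switch until that ratio is halfway between baseline and plateau.

6. I'll repeat with fresh coverslips and clean tubing, since rapamycin-induced dimerization is effectively irreversible on this timescale.

Then I'll compare inlet and outlet within each run and give the group the difference in half-time, measured with rapamycin alone.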